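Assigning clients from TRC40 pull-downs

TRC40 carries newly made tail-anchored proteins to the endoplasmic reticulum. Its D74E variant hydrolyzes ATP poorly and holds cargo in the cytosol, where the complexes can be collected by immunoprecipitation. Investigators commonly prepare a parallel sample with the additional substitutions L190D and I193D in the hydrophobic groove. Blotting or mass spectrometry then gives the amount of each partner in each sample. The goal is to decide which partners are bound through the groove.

A hasty analysis would list every partner surviving the substitutions as groove-independent and could thereby discard genuine clients. The aspartate mutant loses ordinary cargo, including Sec61β with its backup pathways, yet binds some golgins at least as well as D74E does. Its negatively charged surface may favor their central transmembrane histidine.

Sound assignment takes three steps. First, mark candidates with such a histidine as likely survivors, regardless of whether they need the pathway. Second, include the oppositely charged D74E/L190K/I193K, and isolate all baits from ultracentrifuged cytosol without detergent or crosslinker. Third, compute (partner/bait) for each mutant divided by (partner/bait) for D74E, and verify changes in either direction on blots.

Values well below one with aspartates support ordinary groove binding. Values that fall only with lysines, the golgin-84 pattern, suggest charge-sensitive groove binding. Values that hold or rise with both, the CASP pattern, suggest another mode, possibly chaperoning.

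The proposed electrostatic mechanism rests on a handful of related proteins and overexpressed bait. Mutating the candidate's histidine tests whether that residue causes retention.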